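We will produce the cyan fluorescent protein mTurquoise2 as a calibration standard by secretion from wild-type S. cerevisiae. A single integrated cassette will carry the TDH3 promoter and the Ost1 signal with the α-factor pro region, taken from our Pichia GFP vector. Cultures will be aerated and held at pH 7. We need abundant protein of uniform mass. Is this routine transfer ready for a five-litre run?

Review: Loss of fluorescence in acidified medium would be the customary objection, but your pH control answers it.

What concerns me is that a composite part is being carried to a new host and a new cargo at once. Its net benefit is a balance between obstacles removed and losses introduced. Change the surroundings, and a piece that was harmless can become expensive.

The pro region is such a piece. Superfolder GFP relies on it mainly for ER entry after translation, and can do without it behind Ost1, which acts during translation. The hybrid exports GFP quickly from the ER and performs well in Pichia, where hardly any reaches the vacuole. In wild-type S. cerevisiae, it yields less than Ost1 alone and suffers heavier diversion by Vps10. It also requires extra cleavage, which can be incomplete. You might finish five litres with too little standard, of more than one mass.

I can't promise that ranking for your protein. Experience differs among labs, and mRuby2, although also fluorescent, appears on indirect evidence to prefer the hybrid. Please insert a flask-scale pilot of the hybrid, the complete α-factor leader, and a direct Ost1 fusion lacking the pro region, Kex2 site and spacer. Use single copies under TDH3, since expression level could affect the order. Immunoblot cells and medium, measure each secreted product's intact mass, and scale up the highest yielder that is cleanly processed.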